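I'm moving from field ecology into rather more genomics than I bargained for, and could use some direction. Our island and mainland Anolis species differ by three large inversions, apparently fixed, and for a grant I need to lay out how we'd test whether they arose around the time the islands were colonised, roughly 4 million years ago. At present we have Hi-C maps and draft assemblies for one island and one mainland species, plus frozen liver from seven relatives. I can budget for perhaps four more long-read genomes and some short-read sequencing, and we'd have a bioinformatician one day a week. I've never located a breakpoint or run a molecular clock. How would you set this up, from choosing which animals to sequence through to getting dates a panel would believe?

I'd first establish which branch each inversion arose on, then date those branches. Pitch this as testing whether the inversions are compatible with colonisation or clearly older or younger, since uncertainty could easily exceed a million years.

Spend the four genomes on your island species, your mainland species, the island species' closest relative and an outgroup. If your drafts already span the breakpoints, use those slots for more relatives. Aim for 30-fold PacBio HiFi coverage, assemble with hifiasm, and scaffold the focal pair with your Hi-C. Test the livers for long DNA now, as liver degrades quickly and fresh blood may work better.

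Add short reads at 20-fold coverage for the remaining relatives, and at 10 to 15-fold for about ten animals per focal species from several localities. These test fixation and estimate diversity.

To locate breakpoints, align assemblies with minimap2 and call inversions with SyRI. Confirm each with Hi-C and spanning long reads, then type the relatives using junction reads or PCR. The outgroup tells you which arrangement is derived, and it could be the mainland one.

For dates, build a species tree from a few hundred loci outside the inversions and date it in MCMCTree, using published Anolis calibrations with their uncertainty. Keep the 4 million years out of the calibration, or the test becomes circular. Then compare divergence just inside the breakpoints, where exchange between arrangements is lowest, with similar collinear regions. Markedly deeper divergence suggests an older inversion, although reduced gene flow can contribute. Similar divergence fits an origin near the split or any time afterwards. BPP helps by allowing for ancestral polymorphism, while diversity among inverted copies gives a rough minimum age. Duplicates at the breakpoints, if present, offer another clock. They may be an older tandem pair that the inversion separated, so check their age against the branch dates and treat it as a rough maximum unless the junctions show that the inversion created them.

Allow about 18 months, and budget for a phylogenetics collaborator. For the panel, the strongest preliminary evidence would be one confirmed breakpoint from your existing drafts, plus simulations showing you could distinguish origins at 2, 4 and 8 million years.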